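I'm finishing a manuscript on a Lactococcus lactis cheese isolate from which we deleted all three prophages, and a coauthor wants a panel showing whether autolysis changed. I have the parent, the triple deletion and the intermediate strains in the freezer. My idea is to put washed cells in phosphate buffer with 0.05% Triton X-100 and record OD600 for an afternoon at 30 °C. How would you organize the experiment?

Overlapping curves from that afternoon could lead you to write "autolysis was unchanged" when the detergent had concealed a change. Triton makes membranes leaky in both strains, potentially removing what distinguishes them. Simply omitting it may not help, because lysis at 30 °C is slow.

Build the panel around detergent-free buffer at 37 °C, as one of four combinations of temperature (30 or 37 °C) and Triton (none or 0.05%). Take at least three independent cultures per strain to OD600 0.6. Wash and resuspend them in 50 mM potassium phosphate, pH 7.0, at OD600 0.7, then split each four ways. Measure at 15-minute intervals, continuing longer if little happens. Report the percentage of initial blank-corrected OD lost, showing variation among cultures for each combination, and confirm it on a different day.

Be open to either direction, since prophages can protect cells despite carrying lysins. There is too little evidence to predict an effect size. If the strains separate, test your intermediates under that same condition, then restore the implicated prophage to exclude incidental mutations.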